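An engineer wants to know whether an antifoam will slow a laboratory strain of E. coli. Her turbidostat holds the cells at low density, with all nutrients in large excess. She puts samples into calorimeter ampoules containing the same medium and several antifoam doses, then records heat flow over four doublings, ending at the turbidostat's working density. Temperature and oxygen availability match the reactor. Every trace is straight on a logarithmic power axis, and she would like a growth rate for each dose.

An early growth rate can mislead when the question concerns a batch that depletes its nutrients and passes through several metabolic phases. An additive may then strike a later phase, or change maximal rate and affinity in ways that cancel only at first. Such cases call for fitting both parameters, phase by phase, on a plot of heat flow against cumulative heat.

Here the turbidostat keeps cells in nutrient-rich exponential growth, which is the very state measured in the ampoules. They never reach depletion or a later phase, so the ordinary exponential rate answers her question.

To derive it, let biomass X grow at a constant specific rate μ. Then dX/dt = μX, and X = X0·exp(μt). If forming a unit of biomass releases heat q, the power is

P = q·dX/dt = q·μ·X0·exp(μt).

Taking logarithms gives

ln P = ln(q·μ·X0) + μt.

Inoculum size and heat yield affect only the intercept, provided the yield stays constant during the run. The slope is the growth rate, and the procedure follows directly.

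1. Subtract the baseline from a sterile ampoule, because an offset bends the logarithmic plot.
2. Discard readings taken while the ampoule was settling to temperature.
3. Regress ln P on time for each culture, and confirm that the residuals show no systematic curvature.
4. Take the slope as μ and calculate the doubling time as (ln 2)/μ.
5. Express inhibition as 100·(1 − μdose/μcontrol), using replicate ampoules to estimate uncertainty.
6. Plot inhibition against concentration. If the doses span 50% inhibition, interpolate an IC50 and label it as applying to exponential growth in this medium.

She can then choose a dose that controls foam with an acceptable loss of growth rate. There is no reason to fit an affinity constant, which these traces could not determine and her decision does not require.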